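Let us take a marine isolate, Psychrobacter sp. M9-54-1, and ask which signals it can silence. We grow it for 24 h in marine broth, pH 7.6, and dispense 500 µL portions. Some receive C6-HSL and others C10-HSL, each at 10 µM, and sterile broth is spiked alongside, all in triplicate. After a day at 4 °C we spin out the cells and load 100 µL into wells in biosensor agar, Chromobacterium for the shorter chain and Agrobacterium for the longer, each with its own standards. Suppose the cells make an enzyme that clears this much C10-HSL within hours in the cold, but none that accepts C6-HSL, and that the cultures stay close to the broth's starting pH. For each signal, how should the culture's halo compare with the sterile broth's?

The first thing I would consider is what the broth does to the signals besides carrying them. Mild alkalinity opens the lactone ring, and a culture that drifted well above pH 8 could lose signal without an enzyme. Yours stay near 7.6, however, and a day at 4 °C should cause only modest hydrolysis. The sterile broth suffers essentially the same loss, so this cannot produce a culture-specific disappearance.

Next come the tubes and the spin. C10-HSL is the more hydrophobic signal, so some may stick to plastic or leave with the cell pellet. Plastic losses are shared with the control, while pellet losses are not. However, each well would receive 1 nmol if nothing were lost, far above what Agrobacterium needs, and sorption would have to remove nearly all of it to erase the halo. A small pellet is unlikely to do that, and it would take up even less C6-HSL.

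Finally, the supernatant carries salt, spent medium and a trace of the stock solvent into the biosensor agar. Salt and solvent are matched in the control and become diluted as they diffuse. A culture metabolite would have to inhibit the reporter across the whole halo to mimic degradation, and nothing here suggests one. Each reporter also suits its assigned signal, so both sterile controls should respond clearly.

For C6-HSL, expect a purple Chromobacterium halo about the same size from the culture as from the sterile broth. For C10-HSL, expect a clear Agrobacterium halo from the sterile broth, blue if you use X-gal, and none or at most a trace from the culture, since a day is ample for an enzyme that clears it within hours in the cold. Read against their own standards, the plates should show that the isolate silences C10-HSL and spares C6-HSL.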